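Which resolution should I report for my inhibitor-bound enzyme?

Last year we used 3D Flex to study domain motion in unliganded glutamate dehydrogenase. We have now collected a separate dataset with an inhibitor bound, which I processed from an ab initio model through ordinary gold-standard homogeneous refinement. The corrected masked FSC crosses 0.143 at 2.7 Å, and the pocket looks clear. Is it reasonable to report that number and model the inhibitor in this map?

Yes, report 2.7 Å and refine against that map. A tidy masked FSC needs extra suspicion when both half-maps were reconstructed with one learned deformation model, which can give them matching solvent noise that the mask conceals. Your new dataset went through ordinary refinement with independent halves, and last year's deformation model played no part in it. You therefore need no additional control map or precautionary filtering. Check the local resolution at the pocket, fit the inhibitor with suitable geometry restraints, and validate the model as you normally would.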